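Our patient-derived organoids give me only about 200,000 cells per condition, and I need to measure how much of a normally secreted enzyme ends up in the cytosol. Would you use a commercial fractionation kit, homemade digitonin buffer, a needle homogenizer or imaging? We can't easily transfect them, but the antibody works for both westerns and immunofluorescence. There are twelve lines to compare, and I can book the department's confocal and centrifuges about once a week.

I'd use homemade digitonin buffer and westerns. It scales down well and, unlike most kits, lets you tune the detergent. Needle homogenization loses material and ruptures organelles, while imaging struggles to pick out a faint cytosolic pool beside bright ER and Golgi.

Remove the matrix with cold recovery solution, dissociate gently to single cells, check viability and wash well to remove secreted enzyme. On a spare line, try 25, 50, 100 and 200 µg/ml digitonin in 20 mM HEPES pH 7.4, 110 mM potassium acetate and 2 mM magnesium acetate with protease inhibitors. Use 40 µl per sample in low-binding tubes for 10 minutes on ice, and choose the lowest dose that releases most of the GAPDH but no PDI.

Spin at 1,000 g for 5 minutes, then clear the supernatant at 100,000 g for 30 minutes. Slower spins can leave transport vesicles carrying your enzyme, even with no PDI present, and so give only an upper bound on the free enzyme extracted. Load as much cytosol as fits beside a dilution series of the combined pellets, and calculate the percentage of total. Check both markers in every line, plus ERGIC-53 for vesicles and another secreted protein to catch post-ER leakage. Once, on spare cytosol made without inhibitors, confirm that trypsin digests the enzyme without needing Triton.

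Run about four lines per weekly ultracentrifuge booking with a shared reference line, freezing the finished fractions to blot together. Save the confocal for confirming the strongest differences, or as your fallback if the cytosolic band is undetectable.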